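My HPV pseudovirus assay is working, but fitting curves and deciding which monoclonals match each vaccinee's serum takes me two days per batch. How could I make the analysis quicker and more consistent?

I would move the analysis into one R script that reads the raw plate files and a standard plate map, then produces curves, quality flags and a ranked list of matches. The drc package handles the fitting. Expect a few days to set it up, after which a batch should need about an hour of review.

Normalize each plate to its own virus-only and cell-only wells, and fit a four-parameter logistic curve with the bottom fixed at zero and the top free but capped at 100%. Report where the curve crosses 50%, along with maximum inhibition and area under the curve. Record samples that never cross as beyond the tested range, rather than extrapolating.

Set acceptance rules once, so that you only inspect flagged curves. Reasonable starting points are a virus signal at least ten times background, a control replicate CV below 30%, and a reference antibody within threefold of its running geometric mean.

For matching, give each serum and monoclonal a profile across your HPV types or variants, using log ID50 for sera and negative log IC50 for antibodies, with one fixed value for negatives. Rank each vaccinee's monoclonals by Spearman correlation with their serum, and flag any that neutralize a type the serum misses. With fewer than about eight viruses, or mostly type-specific antibodies, correlations are unstable, so use a simple positive or negative call per type and rank by potency. Nonvaccine types are often the most informative, because nearly every serum neutralizes the vaccine types. A match only identifies a candidate, so confirm important ones by serum competition or epitope mutants.

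Also flag any monoclonal that plateaus near or below 50% on several viruses, since IC50 scoring could hide a real match. Try scoring its whole panel at 20% absolute inhibition (IC20). That cutoff may not suit HPV, so first check that an irrelevant antibody never reaches it and weak neutralizers do not become broad.

If you would rather avoid code, a Prism template feeding a fixed Excel scoring sheet captures much of the saving, especially for small batches. Either way, run two or three old batches through it, resolve disagreements with your manual calls, and lock the thresholds before analyzing new data.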